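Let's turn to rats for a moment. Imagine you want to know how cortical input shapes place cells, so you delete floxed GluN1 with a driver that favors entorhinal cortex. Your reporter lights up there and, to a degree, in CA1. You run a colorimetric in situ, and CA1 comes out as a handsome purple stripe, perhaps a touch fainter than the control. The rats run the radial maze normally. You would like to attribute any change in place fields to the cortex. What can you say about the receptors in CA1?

You can say very little until you test the neurons one at a time. Each cell recombines separately, and the purple product isn't proportional to message. In such a crowded stripe, expressing cells probably cover for empty ones, and they may get the rat around the maze as well. You could be missing NMDA currents in about half the cells. Now, that number has only slender support, from mice, so take it as a warning and find your own.

Why not count reporter cells? Because the reporter takes one recombination and a knockout takes two. Let it tell you where to look. Then sample each relevant subfield and layer in several rats, plus floxed controls, at the age they ran the maze.

Clamp each neuron near minus 77 millivolts. Leave out magnesium, add 15 micromolar glycine, block GABA receptors, and watch the spontaneous events. Now add 20 micromolar NBQX. If slow events carry on, and 50 micromolar D-AP5 stops them, the cell is positive. If there were only fast events and NBQX took them all, it's negative.

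Next, check yourself. Essentially all your control cells should be positive. Your negatives must have had obvious events before the drug, and their twenty largest over two minutes should rise and decay faster than those of positive cells.

Please don't average the currents, because half the cells losing everything looks just like all the cells losing half. Report negatives over total, the number of rats, and an exact binomial interval, allowing for clustering within rats. For a margin d and expected fraction p, you need about 3.84p(1−p)/d² independent cells. At one half, ten percentage points either way costs you 96.

That tells you about synaptic receptors. And if you can't record? Say that staining was slightly reduced, that many neurons may lack functional receptors, and that you didn't test it. The maze gets its own sentence.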